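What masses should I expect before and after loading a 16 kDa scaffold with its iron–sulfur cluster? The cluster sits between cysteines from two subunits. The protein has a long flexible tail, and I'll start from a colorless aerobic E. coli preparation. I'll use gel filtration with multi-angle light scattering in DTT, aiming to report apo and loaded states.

Most people would worry about the tail distorting elution, but light scattering measures mass regardless of shape. Look instead at your "before": if the environment already delivers an equivalent input, before and after will look alike. Wheat defective in zinc storage is sterile with or without supplements, because compost alone supplies too much.

Your culture and buffers also supply metals, which probably can bridge those cysteines invisibly. You may well get 32 kDa twice and miss the cluster's role in assembly.

Don't label the first mass apo. Strip with 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, overnight at room temperature, and separately test a folded mutant with the bridging cysteines changed to alanine. Both should give 16 kDa if metal was responsible. Then remove chelator and load anaerobically, expecting roughly half of the wild type to become colored dimer and the mutant to remain monomeric.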